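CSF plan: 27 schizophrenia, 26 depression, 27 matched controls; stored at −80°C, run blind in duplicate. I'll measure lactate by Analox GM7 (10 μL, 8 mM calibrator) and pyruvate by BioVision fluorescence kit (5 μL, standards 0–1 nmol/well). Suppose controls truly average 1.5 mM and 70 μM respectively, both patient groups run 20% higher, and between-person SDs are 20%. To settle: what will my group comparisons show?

The obvious expectation is that both patient groups will average about 1.8 mM lactate and 84 μM pyruvate, against 1.5 mM and 70 μM in controls.

That would be distorted if these small volumes put either assay near its floor or beyond its linear range, so the amounts are worth working out. For pyruvate, 5 μL at 70 μM gives 0.35 nmol per well, and the patient mean gives 0.42 nmol. Three SDs below the control mean is 0.14 nmol, and three above the patient mean is about 0.67 nmol. Essentially every sample falls comfortably within the 0–1 nmol standards.

For lactate, the same span is about 0.6–2.9 mM. That is well below the 8 mM calibrator and covers ordinary concentrations for an analyser built to measure lactate in a few microlitres. Neither assay should compress the differences.

What remains is sampling variation. The lactate difference is 0.30 mM against SDs of 0.30–0.36 mM, and the pyruvate difference is 14 μM against SDs of 14–17 μM. With 26 or 27 people per group, the standard errors of those differences are roughly 0.09 mM and 4 μM. Each expected difference is therefore about 3.3 standard errors. Provided that duplicate error is small beside the between-person spread, this gives roughly 80–85% power for each patient-versus-control comparison after Tukey correction, so an individual comparison could miss significance by chance.

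The obvious reading holds. Both metabolites should read about 20% higher in schizophrenia and in depression, with each comparison against controls likely to be significant. The two patient groups should differ only by sampling noise, and the lactate-to-pyruvate ratio of the group means should stay near 21 in all three.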